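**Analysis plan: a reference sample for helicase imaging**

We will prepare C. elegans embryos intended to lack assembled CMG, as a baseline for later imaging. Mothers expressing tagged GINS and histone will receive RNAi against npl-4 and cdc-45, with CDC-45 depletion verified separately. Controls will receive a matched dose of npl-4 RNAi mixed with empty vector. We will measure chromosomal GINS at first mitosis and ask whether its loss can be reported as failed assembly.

Mitotic chromosomes under npl-4 RNAi display only the CMG that was both built and retained. That matters when the depleted protein's role is unknown, since removing an activator such as SLD-2 can give little mitotic signal despite earlier GINS recruitment. Such candidates require movies beginning at meiosis II.

Our target, however, is CDC-45, a subunit of the helicase itself. CMG cannot form without it, so there is no separate activation role to exclude, and early movies would not change the interpretation.

We will outline the mitotic chromosomes in the histone channel, measure mean GINS intensity within that outline, and subtract nearby background. Acquisition settings and mitotic stage will be matched between groups, and scoring will be blind to treatment. Each embryo will contribute one value, expressed relative to the mean of controls imaged in the same session. Those controls must show clear GINS retention, and any residual signal in treated embryos will prompt a check of knockdown.

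With depletion verified, we will report loss of mitotic GINS as failed CMG assembly.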